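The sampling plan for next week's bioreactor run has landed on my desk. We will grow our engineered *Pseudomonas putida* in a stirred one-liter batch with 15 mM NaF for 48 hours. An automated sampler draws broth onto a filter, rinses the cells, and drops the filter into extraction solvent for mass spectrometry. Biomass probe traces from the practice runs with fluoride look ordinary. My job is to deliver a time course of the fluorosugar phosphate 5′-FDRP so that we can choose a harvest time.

I should collect the filtrate and treat it as the likely main pool of 5′-FDRP. After a day or two in fluoride, this organism can retain very little of the compound, so filter extracts could stay nearly blank while product builds up in the vessel. The biomass probe cannot reassure me, because a growing population can include leaky cells, and a phosphate group only hinders passage through intact membranes.

I will collect filtrate, rinse, and cells separately before dosing and near 2, 24, and 48 hours. Filtrate standards must cover submicromolar levels. Spiking spare loaded filters before extraction will reveal losses that would otherwise exaggerate the share outside.

For every fraction, I will calculate concentration × volume ÷ recovery per milliliter of broth. Their sum gives the production curve, and filtrate divided by that sum tells us whether to harvest the liquid.

At 24 hours I will also compare density-normalized propidium iodide staining in side cultures given NaF, equimolar NaCl, or neither. That tests for damage, but it leaves open whether the product leaks or is exported.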